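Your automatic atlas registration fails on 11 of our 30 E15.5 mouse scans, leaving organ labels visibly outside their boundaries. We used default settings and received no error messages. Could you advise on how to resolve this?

The likeliest cause is poor initial alignment. Registration can settle on a wrong solution and still finish without an error. Overlay the atlas on a few failed scans after the affine step alone, and compare them with a successful one.

If the embryo is already rotated, flipped or wrongly scaled, check the voxel size, units and orientation in the headers. Then align it roughly by hand, or with five or six landmarks in 3D Slicer, and rerun. If the atlas is pulled towards the tube, agarose or placenta, crop and mask the scan so that only the embryo remains.

If the affine result looks good and the labels drift afterwards, suspect staining differences. Normalise intensities within the mask, and use mutual information or local cross-correlation where available. An unstained core needs restaining and rescanning. For embryos that differ in curl or stage, add a coarser deformable level, or transfer labels from the most similar of your 19 successes.

Test changes on two failures and one success, then run all 30 with the same final settings and inspect the labels in three planes. Correct any stragglers manually, blind to group. Before excluding any, check whether the failures cluster by genotype, since abnormal anatomy can itself defeat registration.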